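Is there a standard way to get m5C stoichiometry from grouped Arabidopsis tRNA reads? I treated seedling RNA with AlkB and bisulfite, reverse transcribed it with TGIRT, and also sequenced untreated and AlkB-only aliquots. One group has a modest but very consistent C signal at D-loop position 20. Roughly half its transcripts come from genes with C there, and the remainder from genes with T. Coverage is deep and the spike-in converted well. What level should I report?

The natural move is to double the signal to allow for dilution, but that may double an artefact. Modified U20, probably acp3U, resists AlkB and often appears as C with TGIRT. If half the U transcripts were miscalled, your group would show 25% retention with no methylation. Depth and spike-ins cannot reveal this. Identify each read's gene from other positions, then measure how often T-gene reads show C in your AlkB-only aliquot. Multiply that rate by their transcript share. Unless retention clearly exceeds this product or persists in C-gene reads, report no m5C call.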